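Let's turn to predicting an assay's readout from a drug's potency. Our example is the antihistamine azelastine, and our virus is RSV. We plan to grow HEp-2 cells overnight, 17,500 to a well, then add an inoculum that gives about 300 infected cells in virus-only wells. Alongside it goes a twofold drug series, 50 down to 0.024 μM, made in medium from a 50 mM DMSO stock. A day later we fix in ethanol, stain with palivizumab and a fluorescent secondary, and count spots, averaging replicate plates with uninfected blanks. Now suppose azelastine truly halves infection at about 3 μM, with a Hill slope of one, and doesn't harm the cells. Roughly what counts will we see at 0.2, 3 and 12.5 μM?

We first need to know whether spot counts will track infection proportionally. With about 300 infected cells among at least 17,500, fewer than 2% are infected, so spots should be well separated and few cells will be hit twice. One day allows little secondary spread, so each spot represents roughly one initial infection. The solvent is also negligible, since 12.5 μM is a 4,000-fold dilution of the stock, leaving only 0.025% DMSO.

We can therefore apply the inhibition curve directly. With a Hill slope of one, the fraction of infection remaining is 1/(1 + C/3), where C is the concentration in μM. This gives 0.94 at 0.2 μM, 0.50 at 3 μM and 0.19 at 12.5 μM. Counting variation alone is roughly 17 spots in a well containing 300, so the smallest effect will be hard to distinguish from virus-only wells.

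After subtracting blanks, we expect about 280 spots at 0.2 μM, 150 at 3 μM and 60 at 12.5 μM.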